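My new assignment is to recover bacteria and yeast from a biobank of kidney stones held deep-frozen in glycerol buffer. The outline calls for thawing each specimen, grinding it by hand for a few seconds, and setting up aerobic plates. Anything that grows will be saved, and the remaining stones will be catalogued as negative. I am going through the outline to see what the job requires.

Those few seconds of hand grinding are what catch my eye. With thawed stones, that treatment misses about a quarter of the specimens that bead beating shows to be positive, and I would be cataloguing them as empty. Some misses probably reflect counts near the plating limit, yet richly colonized stones get missed as well. Beating rarely loses a stone that grinding detects.

I will put each fragment in a metal-bead tube with 1 mL of sterile 30% glycerol in phosphate-buffered saline and run one 15-second cycle before plating.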